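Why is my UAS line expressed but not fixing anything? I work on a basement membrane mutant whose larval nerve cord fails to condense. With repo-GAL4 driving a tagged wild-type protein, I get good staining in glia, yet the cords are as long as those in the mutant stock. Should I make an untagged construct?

First measure homozygous mutants carrying repo-GAL4 alone. That driver is itself a lethal repo allele, and a single copy can markedly worsen cord elongation. A working construct could cancel that worsening and leave you exactly at the stock's length. This may not happen in every mutant, so check yours.

Using the same driver chromosome in both groups, subtract the rescue mean from the driver-only mutant mean and calculate a confidence interval. An interval above zero shows that your construct shortens the cord, although it may only be reversing the driver's contribution.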